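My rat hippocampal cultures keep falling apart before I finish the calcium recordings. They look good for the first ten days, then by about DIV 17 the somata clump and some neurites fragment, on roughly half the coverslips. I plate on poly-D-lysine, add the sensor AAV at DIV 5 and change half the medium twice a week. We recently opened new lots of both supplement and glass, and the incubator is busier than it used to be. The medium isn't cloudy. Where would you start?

I'd suspect the new glass first, because late clumping on only some coverslips usually means failing adhesion. Clean it overnight in nitric acid, rinse thoroughly, and coat overnight with fresh poly-D-lysine at 0.1 mg/mL in borate buffer. Wash well before plating.

Evaporation comes next, especially if edge wells fare worst. Compare spent and fresh medium osmolality; a rise beyond about 20 mOsm/kg is suspicious. Fill spare wells with sterile water and use a quieter incubator.

A poor supplement lot or AAV toxicity should affect coverslips more evenly. In your next prep, cross old and new glass with old and new supplement, including uninfected wells. Replace whichever lot fails, or cut the virus threefold if only infected wells deteriorate.

Meanwhile, record at DIV 13–14 if your question allows. If losses persist, try a glial feeder layer.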